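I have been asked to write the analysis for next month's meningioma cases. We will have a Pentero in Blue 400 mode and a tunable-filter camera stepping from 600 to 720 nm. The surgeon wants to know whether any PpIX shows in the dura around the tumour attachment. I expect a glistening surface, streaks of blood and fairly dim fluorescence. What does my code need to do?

First I must give the background a slope that can be positive as well as negative. My instinct is to make it decay like autofluorescence, but on this microscope it can grow towards 720 nm. If I rule that out, I will probably get poorer precision and too little PpIX in exactly the dim dura that matters. So my columns will be PpIX, the photoproducts, a constant and (λ − 660)/60, with no sign constraint on the last. Fitting these shapes also handles the glistening surface better than adding up 620–650 nm would.

Then I need a rule for saying yes. The blood streaks will have much higher detection limits than the dura beside them, so no single concentration will work. Calling my matrix A and each pixel's residual variance s², I will take s²(AᵀA)⁻¹ and calculate the 99.99% half-width h on the PpIX amplitude a.

Near the limit this hides about half the real signal pixels, which I will explain to the surgeon. I will paint only pixels with a above h, at opacity 1 − h/a.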